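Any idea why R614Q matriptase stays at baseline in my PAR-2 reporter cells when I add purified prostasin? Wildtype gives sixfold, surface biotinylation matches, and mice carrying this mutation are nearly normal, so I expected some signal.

The likeliest cause is the soluble prostasin. R614Q stays at baseline with purified enzyme, but signals about as well as wildtype when active, membrane-anchored prostasin is coexpressed along with HAI-1. Added prostasin can convert wildtype to the two-chain enzyme, whereas R614Q lacks the activation arginine and relies on weak zymogen activity. That probably requires both proteases in the same membrane, though the mechanism is not settled. Your working wildtype and matched biotinylation argue against bad enzyme or poor trafficking, but cannot reveal this problem.

The mice have their own anchored prostasin, and there the zymogen's activity is enough for epithelial development, probably in part by activating prostasin.

I would work in this order:

1. Replace the protein with full-length prostasin plasmid, anchoring signal intact. For HEK293 cells in a 24-well plate, use 100 ng each of prostasin, matriptase, HAI-1 and PAR-2, 50 ng of SRE firefly reporter and 20 ng of Renilla per well. Change medium at 18 and 48 hours, starve overnight and read.

2. On that plate, compare wildtype, R614Q, catalytically dead S805A and empty vector, each with no prostasin, active prostasin and inactive S238A prostasin. Expect wildtype and R614Q to signal with active prostasin. Compare Renilla-normalized values against the matching no-matriptase wells. Include wells with 50 to 100 micromolar PAR-2 activating peptide to show that the receptor and reporter are working.

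3. Blot reduced, boiled lysates and concentrated medium with an antibody against the protease domain. Wildtype should yield the roughly 30 kDa fragment and R614Q should not, even when it signals. Keep HAI-1 constant, since it limits background, mainly inhibits cleaved matriptase, and supports expression and trafficking.

4. For a readout closer to the mouse, follow activation of the coexpressed prostasin by a small mobility shift or complex formation with protease nexin-1. Use the R614Q/S805A double mutant to establish whether any effect requires zymogen catalysis.

If those activity tests are also negative, try rescuing TEER in matriptase-null epithelial cells. I would not spend more enzyme on higher doses, which cannot overcome a missing cleavage site.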